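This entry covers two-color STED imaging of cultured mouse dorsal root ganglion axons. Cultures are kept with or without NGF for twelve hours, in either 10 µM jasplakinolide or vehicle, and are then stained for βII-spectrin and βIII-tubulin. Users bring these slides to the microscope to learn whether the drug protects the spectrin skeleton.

1. Choose distal axons by tubulin alone, so that spectrin-free stretches are included. Limited evidence suggests healthy proximal axons are poorly periodic, so check your controls.

2. Divide spectrin-positive axon length by total tubulin length. This dose empties some stretches, whereas withdrawal leaves coverage unchanged.

3. Autocorrelate spectrin intensity along stained stretches, subtracting the 95 nm trough from the 190 nm peak. Withdrawal lowers this amplitude, while the drug largely preserves it.

4. Report both numbers for every group. Stained stretches alone overstate protection, and averaging in empty ones confuses absence with disorder.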